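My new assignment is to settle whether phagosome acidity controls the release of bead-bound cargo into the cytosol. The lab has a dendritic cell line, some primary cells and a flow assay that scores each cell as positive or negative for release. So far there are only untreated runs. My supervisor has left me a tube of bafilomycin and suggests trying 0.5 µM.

If that dose changes nothing, I can say at most that strong acidification is unnecessary, since it may leave enough acidity to permit release. Labs disagree and no pH threshold is established, so I need to check here. The first three steps matter most.

1. I will couple pHrodo to beads matching our cargo beads, coat them with ovalbumin and sample across the whole chase. After staining external beads with antibody on ice to exclude them, I will immediately analyse the cells live and cold. Untreated cells go in too, because primary type 1 conventional dendritic cells keep phagosomes near neutral, whereas a model line may acidify.

2. I will calculate (drug signal − starting signal)/(vehicle signal − starting signal) wherever vehicle cells acidify. Comparing with vehicle alone could hide a small, real rise. To state a pH, I must calibrate with ionophores in known buffers.

3. I will measure release with vehicle, bafilomycin and ammonium chloride side by side. The base stays in throughout, at the lowest concentration that flattens the pH signal, and I will verify that it leaves the reporter working.

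4. I will titrate cargo on the beads, holding total protein constant and comparing cells with exactly one bead. A large loss of cargo may move the positive fraction by only a few points, so I need to know what reduction I could see.

5. I will let the pattern set the claim. Release under both treatments, with verified neutralisation, makes acidification dispensable within that sensitivity. Release that survives partial neutralisation by bafilomycin but stops with the base means a mild drop may matter. A block by both supports a requirement for acid. The base cannot prove this alone, as it also causes swelling and changes trafficking.

If calibration shows that bafilomycin keeps our phagosomes fully neutral from start to finish, I can drop my worry about leftover acidity.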